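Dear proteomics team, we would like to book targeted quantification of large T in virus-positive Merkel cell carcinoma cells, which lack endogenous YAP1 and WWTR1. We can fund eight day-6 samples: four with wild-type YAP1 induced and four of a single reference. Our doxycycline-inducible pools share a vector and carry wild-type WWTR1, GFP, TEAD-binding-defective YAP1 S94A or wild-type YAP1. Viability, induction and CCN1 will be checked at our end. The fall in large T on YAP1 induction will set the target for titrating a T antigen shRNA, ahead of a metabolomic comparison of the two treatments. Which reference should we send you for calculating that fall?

The measured fall has a specific job: it tells the shRNA how much large T to remove, so that the metabolomics can show how much of YAP1's effect is reproduced by that loss alone. The quantity needed is therefore the whole fall caused by inducing YAP1, through whatever route, and the reference should represent cells with undisturbed large T under the same induction conditions.

A binding-defective mutant is the customary control in experiments that assign an effect to a particular interaction. It works there because everything else the protein does is subtracted. Here that subtraction would be unwanted. S94A retains its WW domains and other binding surfaces, and if these lower large T at all, the calculated fall would be too small. The shRNA would then be underdosed, and metabolic differences caused by unequal large T could be credited to YAP1. The absence of endogenous YAP1 and WWTR1 removes the worry that S94A would interfere with those proteins, but does not establish that it is inert.

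Wild-type WWTR1 is less suitable still. It activates the same TEAD factors and may well suppress large T itself, hiding much of the fall.

GFP serves as a baseline when it shares the delivery and induction conditions but has no specific action on the pathway, and those conditions hold here. The common vector and doxycycline exposure account for transduction, the drug and, approximately, the burden of expressing an extra protein. GFP toxicity or failed induction could distort the comparison, but the planned viability and induction checks already cover these, while CCN1 will show whether YAP1 is transcriptionally active. GFP cannot establish whether the fall depends on TEAD, but that answer is unnecessary for setting a knockdown target and would not justify dividing the eight samples further.

Send four samples of the doxycycline-induced GFP pool, harvested on day 6 alongside the four with wild-type YAP1 induced.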